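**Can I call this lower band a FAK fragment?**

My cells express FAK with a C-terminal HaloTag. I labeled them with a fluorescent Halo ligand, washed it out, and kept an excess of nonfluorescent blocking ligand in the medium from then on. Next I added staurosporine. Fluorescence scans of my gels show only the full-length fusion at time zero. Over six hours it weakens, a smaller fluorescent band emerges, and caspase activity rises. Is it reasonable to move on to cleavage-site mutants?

**Best answer:** Yes. This pattern can mislead on a C-terminal antibody blot, because stressed cells may newly synthesize FRNK, a separately transcribed protein matching FAK's C terminus, while losing FAK by another route. Your scan, however, follows a covalent label applied before treatment. Anything made during the blocked chase is dark, so the emerging fluorescent band came from the labeled full-length protein.

Check whether QVD-OPh prevents it. If so, choose candidate aspartates from the fragment's size, subtracting about 33 kDa for the tag, and compare alanine mutants with wild type under the same labeling conditions.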